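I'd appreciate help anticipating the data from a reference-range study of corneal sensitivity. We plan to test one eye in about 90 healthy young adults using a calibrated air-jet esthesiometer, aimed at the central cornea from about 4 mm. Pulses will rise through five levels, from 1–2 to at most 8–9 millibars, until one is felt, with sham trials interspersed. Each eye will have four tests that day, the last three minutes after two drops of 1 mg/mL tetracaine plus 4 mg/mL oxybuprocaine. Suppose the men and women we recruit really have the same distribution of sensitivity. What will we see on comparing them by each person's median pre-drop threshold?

Let's put the sizes on the board first, because we might worry that repeated puffs damage the surface we are testing. Our strongest pulse is 9 millibars, or about 7 mmHg, even if all of it reaches the eye. Normal intraocular pressure is roughly 15 mmHg, and routine air-puff tonometry pushes hard enough to flatten the cornea. We deliver at most 15 brief pulses across the three pre-drop tests, and usually far fewer because we stop at the first one felt. With blinking restoring the tear film, injury is very unlikely. Any passing drying or adaptation would also have to differ between the sexes by a good part of a step to create a gap, and we have no reason to expect that.

Next we check the timing. The anaesthetics act within roughly a minute and last some 10 to 20 minutes, so the fourth test may well run off the top of the scale. All three values in our median come before the drops, however, so they are unaffected.

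Then we ask whether the scale runs out. Five levels give steps of roughly 2 millibars, and healthy young eyes will probably gather on the lower ones, some at the floor. The median of three tests is still one of those levels, so we will get many ties and thresholds rounded upward. That limits the precision of the reference range and could hide a small real difference, but identical distributions put through the same rounding remain identical.

We should therefore see heavily overlapping distributions in men and women, with the same or similar group medians and no systematic difference. If the middle of the distribution lies near a boundary, the medians could land one level apart by chance, so we should also show the proportion at each level. The comparison is sound as planned.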